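A band near 50 kDa can appear on leaf immunoblots when reductant is omitted, just where a target linked to a small partner might run. It can be mere background, probably on the abundant enzyme Rubisco, though the mechanism is unknown.

Near 30 kDa, blots of infected macrophage-like cells can show two fragments of the cell-death protein gasdermin D. Only one matches the pore-forming form, so pooling them overstates activation. These cases share a mistake in logic: arriving at the predicted position is accepted as identification.

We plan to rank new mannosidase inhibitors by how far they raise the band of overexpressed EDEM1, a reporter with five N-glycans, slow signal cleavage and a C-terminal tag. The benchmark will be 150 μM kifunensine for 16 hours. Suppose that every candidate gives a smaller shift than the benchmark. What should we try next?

This ranking also trusts position to reveal composition, although unrelated changes can move a band equally far.

- The expected species are a linked complex, an active fragment and, here, mannose-rich EDEM1.
- Their mimics are background, a second fragment and, possibly, EDEM1 with its signal sequence attached.
- The errors are a false partner, exaggerated activation and an inflated benchmark that could make useful inhibitors look weak.

Prolonged kifunensine leaves EDEM1 migrating slowly even after deglycosylation, so the benchmark reflects more than mannose. An uncut signal sequence would add a comparable 2–4 kDa, but that explanation is unproven.

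Before raising doses, run denatured control, benchmark and candidate lysates with and without complete PNGase F digestion on one gel. Measure each gap from the corresponding control, then rank compounds by the undigested gap minus the digested gap, treating close values as ties.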